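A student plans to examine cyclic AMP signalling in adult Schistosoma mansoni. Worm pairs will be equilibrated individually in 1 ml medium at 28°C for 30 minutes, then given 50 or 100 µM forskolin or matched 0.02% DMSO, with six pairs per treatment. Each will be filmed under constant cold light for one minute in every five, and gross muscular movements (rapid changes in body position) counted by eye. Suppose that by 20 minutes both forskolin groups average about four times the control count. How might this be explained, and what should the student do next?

Forskolin stimulates adenylyl cyclase, raising cyclic AMP and activating protein kinase A (PKA). In schistosomes, cyclic AMP is linked to the stimulation of movement by serotonin, so increased activity is biologically sensible. Phosphorylation of ion channels or calcium-handling proteins in nerves or muscle could produce it.

Counting by eye does leave room for judgement about what constitutes one movement. To create this result, however, the scorer would have to record four events in treated worms for every one in equally active controls. Borderline calls might shift counts by some tens of percent, but are unlikely to produce a fourfold difference in gross movements. Very rapid movements would, if anything, merge and be undercounted. Handling, lighting, temperature and solvent are shared with the controls, so they offer no good alternative explanation.

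The concentrations deserve some thought because forskolin can affect channels and transporters independently of cyclic AMP at these levels. Its usual action remains the likelier explanation, but movement alone cannot separate the two. Similar responses at 50 and 100 µM could simply mean that the response, or the amount dissolved, has reached a ceiling. Since 100 µM in 0.02% DMSO implies a 500 mM stock, the student should check the calculation and look for precipitate. Incomplete dissolution would change the stated dose without explaining away the stimulation.

I would read this as real forskolin-induced hyperactivity, most probably mediated by cyclic AMP and PKA. Next, the student should test lower concentrations and compare them with 1,9-dideoxyforskolin, which does not appreciably activate the cyclase. They should also measure cyclic AMP or PKA substrate phosphorylation at about 20 minutes, and ask whether a PKA inhibitor blunts the response. An inhibitor-only group is needed, because a dose that simply paralyses the worms would say little about the pathway.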